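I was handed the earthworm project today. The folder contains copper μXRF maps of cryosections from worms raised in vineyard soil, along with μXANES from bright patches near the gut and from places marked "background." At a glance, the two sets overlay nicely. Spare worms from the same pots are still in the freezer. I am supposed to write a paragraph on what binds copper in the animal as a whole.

Why are those background spectra so good? Copper-poor tissue should be noisy, so these places may be fairly rich too. I will check where their counts fall on the map's histogram. If they sit high, the overlay only tells me that enriched places resemble each other, while most of the copper could be spread thinly on a different ligand. More such points would not help. I need bulk XANES of the spare worms, kept frozen, fitted beside the bright patches with shared references and calibration. Until then, my paragraph must say that whole-animal binding is unknown.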